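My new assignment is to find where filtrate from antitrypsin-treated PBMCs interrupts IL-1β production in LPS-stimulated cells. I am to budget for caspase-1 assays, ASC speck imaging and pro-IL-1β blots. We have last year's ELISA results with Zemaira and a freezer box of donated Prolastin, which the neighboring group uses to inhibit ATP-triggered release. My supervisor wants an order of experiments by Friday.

Every one of these assays assumes there is suppression to explain. With Prolastin there probably will be none, and I could wrongly rule out each pathway in turn. The filtrate effect accompanies free Cys232, which is plentiful after Zemaira's reductive purification and scarce in Prolastin. Our neighbors' experience does not transfer, because the ATP system prefers oxidized antitrypsin.

So the first budget line is a fluorimetric thiol kit. I will test each lot after buffer exchange and calculate (sample thiol − blank) / protein, all in µM, with 77 µM corresponding to 4 mg/ml.

Next I will confirm the phenotype within donors. That means 30 serum-free minutes with 4 mg/ml protein, 3 kDa filtration, and six hours on fresh cells with 1 µg/ml LPS, followed by an IL-1β ELISA against untreated-cell filtrate. This check matters because the thiol association rests on little data.

Only a lot that suppresses goes forward to imaging and blots, and its own effect size will set the replication. I will price fresh Zemaira now and keep the donated material as the likely negative comparator.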